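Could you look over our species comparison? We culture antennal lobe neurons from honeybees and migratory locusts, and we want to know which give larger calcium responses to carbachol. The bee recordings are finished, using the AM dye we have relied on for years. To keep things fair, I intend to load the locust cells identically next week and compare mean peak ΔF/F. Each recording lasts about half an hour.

Validate one indicator in both species before collecting more data. Cultured locust neurons quickly trap and export several common AM dyes, so identical loading can produce an apparent species difference that is really missing cytosolic dye. Only one laboratory's qualitative experience supports this, and your particular dye needs its own test.

1. Make Cal-520 AM your first candidate. For locust cells, use 8 µM for 90 minutes at 30 °C in L15 with 10 mM HEPES, pH 7.3.

2. Follow both dyes in both species for the whole half hour, looking for an even, steady glow without bright specks.

3. Challenge separate dishes at the start and finish with 5 µM calcimycin. It admits calcium independently of receptors, so weak brightening implicates the dye, and a late decline suggests poor retention.

4. Adopt a dye that passes in both insects, even if that means repeating the bees.

5. Close each recording with calcimycin, subtract background, and compare 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). This scaling cannot rescue a dye that failed the pilot.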